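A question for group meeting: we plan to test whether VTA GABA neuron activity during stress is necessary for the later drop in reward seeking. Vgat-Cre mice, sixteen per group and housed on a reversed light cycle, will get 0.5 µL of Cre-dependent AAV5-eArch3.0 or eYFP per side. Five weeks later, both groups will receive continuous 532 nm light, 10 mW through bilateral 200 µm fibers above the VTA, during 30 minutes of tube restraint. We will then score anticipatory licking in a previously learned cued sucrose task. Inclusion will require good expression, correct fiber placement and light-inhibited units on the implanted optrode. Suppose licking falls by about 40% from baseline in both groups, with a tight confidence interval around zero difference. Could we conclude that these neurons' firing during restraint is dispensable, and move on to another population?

A null result tells us the firing is dispensable only if we removed that firing and the drop we measured was caused by restraint. Low power isn't the problem, since a tight interval excludes a substantial rescue. Missed injections and misplaced fibers are handled by our inclusion rules, and five weeks is ample for expression. With licking still at 60% of baseline, a floor is unlikely to be hiding a difference.

Did we remove the firing, then? Light-inhibited units show that Arch works, but our criterion doesn't say how deeply or for how long. Suppression can weaken over 30 minutes, particularly while stress is driving the cells. We can't assume that happened, but the optrode can tell us.

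Next, did restraint cause the drop? It is tempting to say that eYFP controls for the light, but it only makes the exposure equal. Every mouse gets 10 mW of continuous green light for half an hour, which could plausibly warm tissue near the tips by a degree or two. That can alter firing, and these fibers sit above dopamine neurons that support the very behavior we score. If illumination itself depresses later licking, both groups could fall together even though Arch had blocked the effect of stress. An identical fall would require the light and stress effects to overlap rather than add, so this isn't the likeliest reading, but nothing in our design excludes it.

So we shouldn't move on yet. The result would count against necessity, but I'm fairly confident it wouldn't establish dispensability. We should record throughout restraint to confirm sustained suppression, and add eYFP mice given the same light without restraint. If the units stay quiet and those mice keep licking normally, we can conclude that this firing isn't required under our conditions and turn to another population.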